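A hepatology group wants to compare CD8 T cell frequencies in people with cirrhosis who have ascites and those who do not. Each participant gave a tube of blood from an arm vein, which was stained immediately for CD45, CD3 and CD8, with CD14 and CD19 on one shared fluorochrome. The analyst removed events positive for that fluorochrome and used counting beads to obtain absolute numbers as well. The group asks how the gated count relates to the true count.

Each gated event arises when a stained cell crosses the laser and passes every boundary. Suppose N single CD8 T cells are acquired, and a fraction f carry surface CD14. The dump removes those regardless of where the protein came from, leaving an observed count of n = N(1 − f). The relative shortfall is therefore (N − n)/N = f.

This matters where T cells apparently collect CD14 from myeloid cells, as in liver or ascitic fluid. There, f can be a quarter or more, and the missing cells are potent cytokine producers. Not every lab finds so many, so anyone sampling those sites should determine f with an independent CD14 channel.

Here, ascites describes the patients, while the cells all came straight from a vein. In freshly stained blood, f is close to zero, so n is approximately N. The shared dump is appropriate, and no correction is needed.

The analyst should calculate cells per microlitre as (n / beads acquired) × (beads added / microlitres of blood stained), take frequencies from the same gates, and compare the groups as planned.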